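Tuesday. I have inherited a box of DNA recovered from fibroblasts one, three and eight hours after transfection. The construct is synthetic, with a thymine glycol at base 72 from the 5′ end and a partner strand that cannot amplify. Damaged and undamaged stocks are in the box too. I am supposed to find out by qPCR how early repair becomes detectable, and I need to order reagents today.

Early repair will be scarce, so background matters most. If my primer stops before base 72, polymerase read-through will masquerade as repair. I'll put its penultimate A opposite 72 and its 3′ end opposite 71. Won't that bridge the damage? It should actually hinder extension, perhaps by distorting the last pair, and buy me five or six cycles. I need plain Taq, since proofreading would leave about one. This placement isn't established across sequences, so I'll try ends opposite 73 through 70 on both stocks and keep the biggest gap with efficient control amplification.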